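When an outcome can be reached in two ways, blocking one may barely change it, even if the blocked way normally matters a great deal.

Take the ABC transporters, pumps that clamp shut on ATP and open once they have split it. Preventing the splitting seems sure to jam them. Yet a mutant may stay shut no longer than normal, since the clamp can also simply come apart again with its ATP intact.

Or take a neurologically impaired mouse clinging beneath a wire grid. It may hang on for a normal time, probably because moving little and anchoring itself by hind feet and tail make up for poor grip. Pump and mouse share no mechanism, but in each a timer misses a change of method.

Now try this exercise.

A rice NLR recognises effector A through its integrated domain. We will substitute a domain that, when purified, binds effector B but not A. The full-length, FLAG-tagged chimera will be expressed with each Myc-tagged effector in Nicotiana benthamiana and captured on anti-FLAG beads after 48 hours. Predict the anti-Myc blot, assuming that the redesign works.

To solve it, notice that only one region is exchanged, whereas the beads collect whatever is attached anywhere on the receptor. Any second attachment will preserve the signal. Losing the native domain is like losing ATP splitting or grip, and the remaining receptor may provide the fallback. Someone expecting B alone would then call a working design a failure.

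Analogy cannot establish that this attachment exists. It is known qualitatively for two rice receptors, and with such receptors you should expect both bands. Effector A comes down through the rest of the protein, despite not binding the replacement domain or triggering a response. A full answer adds wild-type and domain-deleted receptors to the first blot, where A should persist without the domain. It then tests the switch by activation: with the helper NLR, the chimera should cause cell death with B alone.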